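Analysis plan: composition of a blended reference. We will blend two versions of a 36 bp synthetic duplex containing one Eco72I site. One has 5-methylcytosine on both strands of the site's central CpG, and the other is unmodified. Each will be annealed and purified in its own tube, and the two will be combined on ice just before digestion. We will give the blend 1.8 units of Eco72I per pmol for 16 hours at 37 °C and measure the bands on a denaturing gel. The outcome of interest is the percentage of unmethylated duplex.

The cut fraction will be reported directly as the unmethylated fraction.

That reading would be wrong for a sample containing duplexes methylated on only one strand. Under these conditions Eco72I partly cuts such duplexes, whichever strand is modified, so they contribute to both the cut and uncut bands. Our components, however, are annealed separately and are never melted together before digestion. Every strand keeps its original partner, and the blend contains no hemimethylated DNA. Its unmethylated component is completely cut, while its fully methylated component almost completely resists.

The analysis will proceed as follows.

1. Set up 10 pmol of the blend with 18 units of Eco72I in the recommended buffer. Prepare a second aliquot without enzyme to mark the position of intact DNA.

2. Set up 10 pmol of the unmodified duplex with 18 units as the routine check that digestion reaches completion.

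3. Incubate all tubes for 16 hours at 37 °C.

4. Stop the reactions, denature them and load them on a 20% polyacrylamide gel containing 8 M urea. Separating the strands at this stage cannot affect the result, because digestion is over.

5. Image the gel without saturating the bands. Confirm that the unmodified duplex is completely cut, and repeat the digests with fresh enzyme if it is not.

6. Subtract background in the blend's lane, then divide the summed product signal by the total of product and full-length signal.

7. Multiply by 100. If, for example, the products were to give 3,000 signal units and the intact band 7,000, the blend would be about 30% unmethylated.

No hemimethylated controls or correction factor are needed for this material. We will enter the percentage cut on the reference's record as its unmethylated content and assign the remainder to the fully methylated duplex.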